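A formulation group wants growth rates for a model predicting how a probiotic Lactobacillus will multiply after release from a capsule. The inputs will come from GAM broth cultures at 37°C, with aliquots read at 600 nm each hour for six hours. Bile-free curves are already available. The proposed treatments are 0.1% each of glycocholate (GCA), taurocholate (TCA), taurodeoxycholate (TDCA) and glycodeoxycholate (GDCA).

Start with how a rate is obtained. Within the instrument's linear range, blank-corrected OD600 is approximately k × f × N. Here N is the culture's cell density, k is an optical constant, and f is the aliquot's density divided by the culture's.

In a well-mixed liquid, f equals 1, so the slope of ln(OD600) against time during exponential growth gives the growth rate.

GAM cultures containing 0.1% GDCA, however, can progressively solidify. Then f drifts unpredictably, and eventually no aliquot can be drawn. That drift enters the slope and hence the capsule model. Subtracting a blank removes background but cannot recover f.

It follows that the doses must preserve fluidity. Use 0.05% GDCA for the six-hour series and 0.1% GCA, TCA and TDCA. The deoxycholate core alone does not predict trouble, since TDCA has it too.

Because the evidence is scant, first verify hourly flow throughout a six-hour pilot, with and without cells, lowering any dose that thickens. Fit only fluid cultures, and enter each rate under the concentration actually tested.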